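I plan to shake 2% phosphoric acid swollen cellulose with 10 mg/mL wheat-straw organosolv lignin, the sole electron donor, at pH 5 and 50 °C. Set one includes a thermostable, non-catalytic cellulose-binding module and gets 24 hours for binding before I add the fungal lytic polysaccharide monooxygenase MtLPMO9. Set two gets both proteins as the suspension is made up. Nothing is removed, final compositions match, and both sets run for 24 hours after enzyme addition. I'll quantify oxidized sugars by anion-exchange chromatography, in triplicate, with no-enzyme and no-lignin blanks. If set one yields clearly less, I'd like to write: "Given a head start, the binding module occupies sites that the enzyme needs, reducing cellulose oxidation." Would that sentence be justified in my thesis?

Let's see what could make set one lower. The final compositions match and the enzyme gets 24 hours in each, so dose and reaction time are covered. The module is thermostable, which makes denaturation during the wait an unlikely explanation, and your blanks cover background signal and dependence on lignin.

An order-of-addition comparison also needs the mixture to stay otherwise unchanged while the first protein binds. That is reasonable for cellulose in buffer, with fresh reductant added alongside the enzyme. But your reductant is the lignin, and in set one it has already spent a day shaking at 50 °C before the enzyme meets it.

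Could that matter? Lignin's reducing groups can react with oxygen, soluble phenolics can leach out, and peroxide can form, which can either drive this enzyme or inactivate it. At pH 5 autoxidation should be slower than in alkali, and 10 mg/mL sounds plentiful, but the accessible, reactive fraction may be small. Lignin could also associate with the cellulose during that day. I can't tell the size or even the direction of the net effect, but it could lower the yield with no contribution from the module.

Would the blanks reveal it? One has no enzyme and the other has no donor, so neither compares how well aged and fresh suspensions support oxidation. Triplicates would simply repeat the difference.

So the sentence wouldn't yet be justified. Give set two the same 24 hours of shaking with cellulose and lignin, then add both proteins together, and run an equally aged set that receives enzyme without the module. If set one falls clearly below both, write: "Pre-incubation with the binding module reduced oxidized sugar yield, consistent with competition for sites on cellulose."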